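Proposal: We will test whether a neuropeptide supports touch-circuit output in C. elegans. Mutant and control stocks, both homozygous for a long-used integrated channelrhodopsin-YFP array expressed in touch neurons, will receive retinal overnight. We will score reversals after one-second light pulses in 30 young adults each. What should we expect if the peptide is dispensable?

Review: Equal responses, but only if the engineered stock is otherwise normal, which is assumed here. Established strains bring along properties that nobody selected, and the experiment gets the blame. E. coli K-12 looks like an empty host for attaching foreign sugars to proteins, yet its leftover surface-sugar genes can leave most of the protein unmodified.

Here the array could harm the cells it stimulates. If mutant neurons tolerate it less well, reversals will fall and a dispensable peptide will look necessary.

This is only a suspicion for your array, but it has a precedent. Two copies of *wzIs30* disturb development of the egg-laying HSN neurons in some worms, for unknown reasons, and matched controls cancel this only if equally susceptible. The remedy there is to assay heterozygotes. Make yours likewise, mating array-homozygous males to otherwise identical hermaphrodites without it, and picking fluorescent daughters. Compare neuronal morphology and baseline touch responses at both doses in every genotype. If two copies do harm, use one, after confirming that it responds to light.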